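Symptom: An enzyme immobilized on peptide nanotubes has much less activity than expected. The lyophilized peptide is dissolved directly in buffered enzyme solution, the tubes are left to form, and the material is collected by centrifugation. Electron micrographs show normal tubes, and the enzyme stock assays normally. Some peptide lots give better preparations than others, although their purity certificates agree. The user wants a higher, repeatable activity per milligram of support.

The usual response is to add more enzyme during tube growth, but this still exposes it to unassembled peptide, which can inhibit an enzyme that tolerates finished tubes. Stored powder may partly assemble, making older lots seem better.

First assay enzyme alone, with freshly dissolved peptide, and with isolated tubes at equal peptide concentration. This check matters because the evidence covers only RubisCO and a few related peptides. If only fresh peptide inhibits, change the order of work.

1. Choose a peptide charged oppositely to the enzyme, which can then bind the tube surface without entrapment.
2. Prepare it at 10–20 mM in compatible buffer without enzyme, sonicate briefly, and leave for three days at room temperature.
3. Spin at about 400,000 g for one hour at 4 °C. Discard the supernatant, which holds the leftover monomer, and resuspend in fresh buffer.
4. Only now add enzyme. Incubate for 16–20 hours at 4 °C, then pellet and resuspend.

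Where monomer was responsible, activity per milligram of support can rise roughly tenfold. Confirm the improvement with independent lots.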